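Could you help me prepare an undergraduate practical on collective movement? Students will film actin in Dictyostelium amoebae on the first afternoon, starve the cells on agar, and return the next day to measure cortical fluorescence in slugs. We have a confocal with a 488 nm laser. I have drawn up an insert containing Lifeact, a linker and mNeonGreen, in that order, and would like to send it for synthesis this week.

Reverse the insert so that it reads mNeonGreen, linker, Lifeact, stop codon. Either order should serve on the first afternoon, but your version leaves mNeonGreen's C-terminus exposed, and most of that signal may be gone when students return to their slugs. Placing Lifeact after the fluorophore preserves it better. For any probe that needs its fluorophore last, or for an unfused marker, choose Achilles.

The fading has not been seen in every lab. Rehearse both days before the class, imaging amoebae and fully labeled slugs at identical settings.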